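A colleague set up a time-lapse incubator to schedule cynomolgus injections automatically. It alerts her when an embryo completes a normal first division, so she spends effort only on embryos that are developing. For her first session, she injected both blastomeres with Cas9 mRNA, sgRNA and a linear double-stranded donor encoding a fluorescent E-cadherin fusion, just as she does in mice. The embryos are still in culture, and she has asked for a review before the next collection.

The alert comes too late. Waiting for cleavage selects developing embryos, but it probably sacrifices much of the knock-in yield. Unlike mouse embryos, cynomolgus embryos appear considerably less receptive at two cells than as zygotes. Resetting the alert to four cells, nearer genome activation, would probably make matters worse, even with every blastomere injected.

She should use the camera to find two pronuclei, beginning about six hours after sperm injection, and deliver 1–3 pl at that point. A suitable mix has 100 ng/µl each of Cas9 mRNA and donor, with 50 ng/µl sgRNA. Further improvement should come from transiently reducing POLQ, which drives a repair pathway that competes with insertion. That takes 100 ng/µl CasRx mRNA and three or four POLQ guides, each at 50 ng/µl.

She should run control guides within at least three collections, measure knockdown by quantitative RT-PCR, and sequence both junctions. Because the timing evidence is sparse, she could retain a concurrent 2-cell group, judging both schedules by positive blastocysts per injected embryo.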